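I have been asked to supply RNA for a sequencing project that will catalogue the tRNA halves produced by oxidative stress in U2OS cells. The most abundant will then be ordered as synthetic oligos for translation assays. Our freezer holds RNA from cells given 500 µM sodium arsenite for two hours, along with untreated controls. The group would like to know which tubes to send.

Every oligo we order will carry the label "oxidation-induced", so I need a treatment that earns it. The frozen samples won't do. The antioxidant N-acetylcysteine (NAC) leaves arsenite-induced cleavage untouched, which undermines that label, although it doesn't exclude every redox mechanism.

Could I use peroxide? A high yield needs RNases freed from their inhibitor RNH1, plus oxidative inhibition of RTCB, the ligase that probably reseals nicked tRNAs. Arsenite supplies only the release. Peroxide supplies only the inhibition, so I'd get next to nothing. Menadione does both, and NAC abolishes its effect.

I'll therefore treat fresh cells with 100 µM menadione for 2 hours, alongside vehicle, 5 mM NAC, and menadione plus NAC. Before sending anything, I'll blot for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. Labs don't all see the same pattern, so I want to watch NAC remove those bands in our own cells. Because NAC can react with menadione directly, I'll also try a non-thiol antioxidant. Only halves that rise with menadione and fall with both antioxidants go on the order form.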